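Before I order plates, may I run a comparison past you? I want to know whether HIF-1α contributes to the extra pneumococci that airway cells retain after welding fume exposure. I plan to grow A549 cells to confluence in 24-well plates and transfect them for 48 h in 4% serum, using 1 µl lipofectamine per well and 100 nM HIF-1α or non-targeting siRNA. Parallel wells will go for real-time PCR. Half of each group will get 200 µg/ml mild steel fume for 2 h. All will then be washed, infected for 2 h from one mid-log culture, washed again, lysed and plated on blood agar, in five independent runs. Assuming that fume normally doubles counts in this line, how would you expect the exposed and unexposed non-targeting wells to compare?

The doubling you are assuming presumably comes from untransfected cells, so the question is whether your non-targeting wells will still behave like those. The assay needs an intact monolayer, a baseline with room to rise, and cells that can still respond to fume.

Lipid and 100 nM siRNA can stress cells and trigger innate signalling, which might raise baseline adhesion and squeeze the fume effect. To erase a doubling, though, transfection would have to nearly saturate the same response or strip off much of the monolayer. One microlitre per well is an ordinary dose, confluent A549 cells are robust, and two days in 4% serum is mild. Both sets of wells get the same treatment, so a modest baseline shift should largely drop out of the ratio.

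Adhesion assays were also built around treatments that wash away, whereas fume is particulate and some will stay behind, where it could hold bacteria itself. That would have to rival cellular binding to explain a doubling, which seems unlikely after washing. Any such contribution is also already part of the effect you are assuming.

Finally, siRNA protocols were developed on dividing, subconfluent cells, and a confluent sheet generally takes up complexes less well. That could weaken your HIF-1α knockdown, but it would not remove the fume response in the non-targeting wells. Your PCR will show whether you need to transfect earlier.

I would expect the exposed non-targeting wells to give roughly twice the colony counts of the unexposed ones, with absolute counts varying more between runs than the ratio does. Go ahead and order the plates. Calculate the fume ratio within each run, then ask whether it shrinks with HIF-1α siRNA, looking at the unexposed counts too in case knockdown moves the baseline.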